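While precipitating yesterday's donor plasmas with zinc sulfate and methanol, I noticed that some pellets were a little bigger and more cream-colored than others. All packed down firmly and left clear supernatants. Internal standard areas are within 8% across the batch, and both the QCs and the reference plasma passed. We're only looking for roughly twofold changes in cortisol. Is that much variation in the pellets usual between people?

Yes, that much variation is usual between donors, and nothing you describe suggests a problem with the extraction.

Pellet size mostly reflects how much protein each plasma contains and how much liquid the precipitate traps. A creamier color usually comes from lipoproteins coming down with the protein, especially if the donor had recently eaten. Bilirubin and carotenoids also shift the shade.

Firm pellets and clear supernatants show that the precipitation worked. Internal standard areas within 8% indicate that recovery and ion suppression were similar across donors, and your QCs and reference plasma support the accuracy. Any effect of pellet volume will be tiny beside a twofold change in cortisol, so go ahead with the results and keep the method as it is.

In future batches, a sample deserves a second look if its supernatant stays cloudy, it has a floating fat layer, or its internal standard area falls well outside the rest.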